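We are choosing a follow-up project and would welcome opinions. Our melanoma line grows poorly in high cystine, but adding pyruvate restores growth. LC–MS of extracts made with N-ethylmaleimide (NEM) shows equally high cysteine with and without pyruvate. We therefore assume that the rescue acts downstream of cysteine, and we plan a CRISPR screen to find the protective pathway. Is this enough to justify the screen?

Not yet, because those data cannot show that free cysteine stayed high. Pyruvate may protect the cells simply by binding cysteine as 2MTDC. NEM reverses that binding during extraction, even at low concentration, so both explanations predict your result.

Before ordering the library, harvest fresh cultures into 80% methanol alone. Quantify 1DC and 3GC by HILIC–MS as surrogates for free cysteine. Cells make these thioethers irreversibly from cysteine and triose phosphates. Adjust extracts for cell volume, normalise each peak to its labelled standard and calculate the fold change with pyruvate. Read 2MTDC in an aliquot that has never touched NEM.

If the conjugates go down and 2MTDC goes up, your steady Cys–NEM supports sequestration, and the screen's premise needs revisiting. If the conjugates stay level, a downstream mechanism becomes more plausible, though a short-lived dip could escape detection.

Either reading requires stable triose phosphates and unchanged export into the medium. The approach rests on little cell-line evidence, so also establish that your conjugates follow cystine supply and drop with 0.5 µM erastin.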